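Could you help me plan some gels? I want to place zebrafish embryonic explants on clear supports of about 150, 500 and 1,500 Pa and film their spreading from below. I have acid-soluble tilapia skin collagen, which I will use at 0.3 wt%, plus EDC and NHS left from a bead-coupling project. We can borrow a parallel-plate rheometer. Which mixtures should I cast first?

The modulus you will measure arises from covalent links between collagen molecules. When you gel the acidic solution directly, fibrils are suppressed, and stiffness grows with EDC until it reaches a plateau.

Your most important choice is to keep NHS at one tenth of the EDC concentration. Coupling protocols often use half as much or an equal amount, but here those proportions spoil the regular relationship between dose and stiffness.

For your three targets, start with final EDC/NHS concentrations of 22/2.2, 37/3.7 and 100/10 mM. Don't bother with 10 mM EDC, which won't give a stable support. Keep the collagen stock at pH 3, match NaCl across samples, and skip neutralization, since it would promote haze.

Mix on ice, spin briefly while cold, and pour 2 mL into each 35 mm dish. After a night at 25 °C, give six PBS washes of 40 minutes each.

These estimates come from one laboratory and apply at 37 °C. Measure 22, 50 and 100 mM gels at your culture temperature and interpolate. Test explant attachment too, as you may need an adhesive coating.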